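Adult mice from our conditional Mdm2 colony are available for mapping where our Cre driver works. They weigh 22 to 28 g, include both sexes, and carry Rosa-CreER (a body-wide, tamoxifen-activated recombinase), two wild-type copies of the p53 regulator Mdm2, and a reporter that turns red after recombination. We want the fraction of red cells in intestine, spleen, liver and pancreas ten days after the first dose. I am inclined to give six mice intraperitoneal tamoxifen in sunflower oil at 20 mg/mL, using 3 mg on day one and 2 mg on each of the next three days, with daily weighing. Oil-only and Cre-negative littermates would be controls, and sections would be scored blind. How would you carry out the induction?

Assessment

A red cell on day ten means that it, or its ancestor, received enough active tamoxifen for CreER to recombine the reporter. The fraction will reflect driver activity provided that recombined cells survive and the mice stay well.

The colony's name makes me consider survival first. Deleting Mdm2 throughout the body unleashes p53 and can destroy the intestinal lining within days. These mice, however, have two wild-type copies, so Cre has no Mdm2 sequence to excise, and that danger does not apply.

As for the drug itself, 3 mg in mice weighing 22 to 28 g is about 107 to 136 mg/kg, and 2 mg is about 71 to 91 mg/kg. Both are ordinary adult induction doses, and the volumes, 150 and 100 microlitres, are comfortable intraperitoneally. Tamoxifen and activated CreER can cause temporary weight loss and stress dividing tissues, but this course is short, and daily weights alongside Cre-negative littermates would reveal a meaningful effect.

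Timing could matter in the intestine, where most of the epithelium turns over in three to five days. By day ten, its colour will largely reflect recombination in stem cells, whose descendants inherit the label, and that is a valid part of the day-ten fraction being sought. About six days after the last injection is also enough for red protein to accumulate in all four organs. Any recombination without tamoxifen will show in the oil-only mice, while Cre-negative tissue will reveal autofluorescence, so neither should be mistaken for induction.

I would go ahead as planned, and I am fairly confident that the regimen suits these animals. Dissolve the tamoxifen fully in sunflower oil at 20 mg/mL, protected from light, and inject the six mice intraperitoneally with 150 microlitres on day one and 100 microlitres on each of days two to four. Give the oil-only controls matching volumes, weigh daily, and collect the four tissues ten days after the first dose for blind scoring.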